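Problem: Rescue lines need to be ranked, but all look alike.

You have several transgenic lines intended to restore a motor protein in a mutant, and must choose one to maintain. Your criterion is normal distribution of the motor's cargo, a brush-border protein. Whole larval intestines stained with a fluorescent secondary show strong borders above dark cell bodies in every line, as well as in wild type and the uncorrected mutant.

Likely cause: The stain may be detecting only the compartment least sensitive to the defect. Reduced delivery can still load the border, while the sparse cell-body pool falls below detection even in wild type. An assay that cannot separate wild type from mutant cannot identify a rescue, so keep all lines for now.

Remedy: Amplify until the wild-type cell bodies are readable. Begin with these conditions after primary incubation.

1. Wash in PBS containing 0.01% Tween-20, five times for 30 minutes each.
2. Refix for 20 minutes with 4% paraformaldehyde, rinse and block again.
3. Leave overnight at 4°C in 1:250 biotinylated secondary against the primary's host, then repeat step 1.
4. Let avidin and biotinylated peroxidase, each 1:100 in azide-free block, combine for 20 minutes. Incubate the tissue in this for 25 minutes.
5. Give four or more 5-minute washes.
6. React for 20 minutes with fluorescent tyramide at 1:50 in prewarmed amplification buffer.
7. Halt with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash in several changes.
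8. Mount in antifade and image entire cells in confocal sections of about 0.8 µm.

Checks: Set antibody dilution and reaction time so that wild-type cytoplasm is clearly above background but short of a plateau. Verify that it dims in cargo-deficient larvae. Use a no-primary sample to reveal secondary binding and endogenous biotin or peroxidase. The benefit has not been broadly tested, so run the conjugated stain alongside, and use that set to score borders.

Decision: Develop wild type, mutant and all lines identically. If the first two now differ, favor lines that resemble wild type in both compartments. Do not quote percent rescue, because tyramide signal is not proportional to protein. If they still match, choose by another readout.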